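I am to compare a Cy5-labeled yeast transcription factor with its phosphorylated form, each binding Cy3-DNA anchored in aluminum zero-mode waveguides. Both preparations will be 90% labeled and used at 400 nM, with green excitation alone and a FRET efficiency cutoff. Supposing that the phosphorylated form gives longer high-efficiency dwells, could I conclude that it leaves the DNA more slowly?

Unequal labeling is the obvious objection, but the preparations are matched. I am less comfortable treating all the solid around the DNA as a bystander. A surface offers countless feeble charged and greasy contacts, which together can hold a protein as well as its proper partner does. I remember that a sugar-chain enzyme can look sluggish on cellulose, probably because it gets stranded on the fibres, and that this is easily misread as substrate preference.

My fibres would be the waveguide surface, except that my stranded protein would remain visible. In protein–RNA work, it raises acceptor emission under donor-only excitation without dimming the donor. If that happens here, efficiency could stay high between two visits and fuse them into one. A form that merely preferred the wall would seem to grip DNA longer.

That is only a suspicion for this factor, so I'll look for a wandering acceptor over a flat donor, and run both forms at 400 nM against DNA with a nonbinding site.

I'll also make a donor drop a condition of every event. After correcting background and bleed-through and removing donor blinks and bleaching, I'll compute A × (D − D0)², where A and D are the acceptor and donor intensities and D0 is that molecule's median unbound donor level. Each trace gets its own threshold, between baseline and clear events. The nonbinding DNA should then give essentially none. I'll claim slower release only if the longer dwells survive this scoring.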